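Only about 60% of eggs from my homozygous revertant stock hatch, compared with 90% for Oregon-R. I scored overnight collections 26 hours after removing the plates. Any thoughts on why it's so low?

My best bet is genetic background. Making a revertant chromosome homozygous also exposes its other recessive variants, and inbred stocks often hatch well below Oregon-R. The fairer comparison is the parental stock or an independent revertant. Your 26 hours is enough at 25°C, though marginal if the plates were cooler.

I'd consider these causes, in order:

1. Many eggs may be unfertilized, because inbred males often mate poorly or have low fertility. Use well-fed flies aged three to seven days, supply plenty of males, and give them two days in the cage before collecting.
2. A background or second-site mutation may be killing embryos, either zygotically or through the mother. Use another revertant, or backcross for five or six generations while following the allele molecularly.
3. The reversion may be incomplete. If it came from a P excision, a leftover fragment or small deletion could still impair the gene. Sequence across the site, and switch lines if it's imprecise.

The quickest way to separate these is to set up both reciprocal crosses to Oregon-R using virgins, alongside the two stocks. Line up about 100 eggs on each of three plates per cross and score at 48 hours to include slow hatchers. Count unhatched eggs, since larvae wander, and put a dab of yeast well away from the rows to draw them off.

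Low hatch whenever the mother is revertant indicates a maternal problem, while low hatch whenever the father is revertant suggests male fertility. If both crosses recover, suspect a recessive zygotic effect. Look at the failures too, since brown eggs died late, whereas white ones were usually unfertilized or died early. DAPI staining of embryos aged two to four hours will help separate those last two.

If it's still unclear, test the revertant over a deficiency or null allele, including as mothers. Normal hatching there, with a clean sequence, points to background, and you can use the line with matched controls. If a P excision fails that test despite a clean site, sequence the whole gene and at least 2 kb either side of the site against the parental stock, since a small indel can lie beyond a short read.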